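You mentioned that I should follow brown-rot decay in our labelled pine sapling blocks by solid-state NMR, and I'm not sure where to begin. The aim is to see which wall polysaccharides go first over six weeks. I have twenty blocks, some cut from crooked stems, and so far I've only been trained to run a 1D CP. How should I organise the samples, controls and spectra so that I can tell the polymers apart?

Start by sorting the blocks, because crooked pine stems contain compression wood, whose extra galactan and lignin could be mistaken for effects of decay. Set aside any with reddish bands, checking a section for rounded cells if unsure. If sixteen remain, I'd harvest three each at weeks 1, 2, 4 and 6, with two uninoculated controls at week 0 and two at week 6. Run the compression wood as separate decayed and control pairs. If you're short, split blocks.

Keep a starting sliver from every block as its own baseline, and estimate initial dry mass from an offcut. Sterilise everything identically and incubate the controls alongside. At harvest, remove surface mycelium, weigh, dry a portion to calculate mass loss, and freeze the rest wet. The fungus will take up label, and its glucans overlap wood signals, so also grow a reference on labelled glucose. Chitin peaks near 55 and 23 ppm help flag it.

Run your 1D CP on every sample, with matched hydration and fixed settings, such as 13 kHz spinning, 1 ms contact and a 3 s recycle delay. Follow cellulose at 89 and 84 ppm, the mannan shoulder at 102 and acetyl at 21, remembering that acetyl can go before the backbone. Scale by sample dry mass, scan count and fraction of mass remaining. Avoid normalising to lignin methoxyl, which brown rot removes.

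Separating the hemicelluloses properly needs 2D, so ask for training in CP refocused INADEQUATE, allowing about a day each for a control, an early and a late sample. Look for mannan C1 and C2 near 102 and 72, xylan C4 and C5 near 82 and 64, and galactan C4 near 78. A 50 ms DARR is easier, though more crowded.

In compression wood, galactan tends to be stiff and disordered, so its broad lines can hide under cellulose even before decay. To assign it, run identical 30 ms CP-PDSD (spin diffusion) spectra on undecayed compression wood and galactan-poor wood from the opposite side of the stem. Scale them at 89 ppm and subtract the opposite wood slices at 78.5 and 69.5 ppm, the backbone and terminal C4 shifts. The difference isn't quantitative.

Add direct excitation with 2 s and 30 s delays, since a loosened polymer can vanish from CP while still being present, and confirm the order of loss by sugar analysis.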